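## A graft can create its own pole

In jellyfish embryos, a poorly integrated graft can reorient planar cell polarity far into the host, with no candidate gene knocked down. It forms a protruding rosette ringed by elongated cells and acts as an aboral pole. Expect this in a sizeable minority of grafts, very roughly a third. If you score every surviving graft, you risk crediting this effect to your knockdown. Your best bet is to run matched controls and judge graft shape before polarity.

The likely reason is strain or altered adhesion, although biochemical signalling at the healing border could also be responsible. Protrusions caused by activated Rho also act as aboral poles, but only locally. That is not a like-for-like comparison, since those embryos lack the surgery and manipulated Wnt signalling, and Rho itself acts in the polarity pathway.

## Check your grafts

If you infer polarity gene function from grafts, make control grafts lacking only the candidate knockdown, and score protrusion before polarity. Exclude protruding grafts, and try injected mosaics if flush controls also reorient the host.

Screening by shape is the first fix to try. Take cortical actin z-stacks of uncompressed embryos and compare side views with ungrafted epithelium. Flag protrusions, rosettes and elongated border cells, and report their frequency per treatment.

## Read the pattern

Calculate each cell's angle as atan2(Δy, Δx), subtracting the basal body's coordinates from the apical centroid's. Basal bodies normally sit on the oral side, so this vector points aborally. Count offsets below 1 µm as unpolarised. Compare circular means on the graft's oral, lateral and aboral sides, using embryos as replicates.

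Around rosettes, polarity points towards the graft and is continuous across the border. Core polarity knockdowns break that continuity and reverse aboral neighbours, sparing oral and lateral ones. This reversal is absent near the Wnt source, so negative results there are uninformative.

Injecting morpholino and tracer into one blastomere at the 16-cell stage avoids surgery. It is workable, though not shown to be better.

## How far it holds

These patterns hold in Wnt3-depleted Clytia hemisphaerica embryos with a local Wnt3 source, grafted at the 32- or 64-cell stage. The knockdown pattern applies to Strabismus and Flamingo. Well-integrated control grafts leave polarity normal, so ordinary scoring still suits flush grafts far from the source. Check before relying on this for other genes, other species or hosts without a Wnt source. Mechanical forces also orient polarity in fly wings and frog skin, so do not assume other epithelia are safe.

By default, run matched controls, score integration first, and draw conclusions from flush grafts far from the Wnt source.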